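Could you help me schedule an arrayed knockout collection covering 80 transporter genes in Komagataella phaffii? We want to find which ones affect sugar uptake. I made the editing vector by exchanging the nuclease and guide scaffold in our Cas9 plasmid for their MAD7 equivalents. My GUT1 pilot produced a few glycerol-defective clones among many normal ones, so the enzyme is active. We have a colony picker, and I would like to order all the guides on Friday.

A pilot with so few mutants is typical of MAD7 carrying the SV40 nuclear localization signal left over from Cas9. Check your map, because copying that vector 80 times could multiply your picking about tenfold.

First, settle the nuclease. Fuse two or three human-codon MAD7 genes to one C-terminal signal each, making both an SV40 and a host Set7 version of every gene. Repeat your pilot with 40–70 randomly picked clones apiece, and log total transformants. I expect Set7 to win, although its record is too limited to skip the comparison. Don't rely on yeast-optimized codons, which may wipe out editing and depress recovery.

Second, take the winner to a handful of transporters. Give each at least two 21-nucleotide spacers beside motifs starting with three thymines. From each disruption frequency p, plan on ln(0.05)/ln(1−p) picks for a 95% chance of a mutant.

Third, order the remaining guides, and accept only sequenced frameshifts. Expect a shallow first pass to miss most genes even then. If licensing and target sites permit, build the collection with Cas9.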